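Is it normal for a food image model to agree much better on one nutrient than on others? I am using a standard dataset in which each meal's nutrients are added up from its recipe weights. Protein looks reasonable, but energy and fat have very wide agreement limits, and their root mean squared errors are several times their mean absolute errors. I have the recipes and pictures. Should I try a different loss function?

Check the recipes before retraining. An exaggerated weight for something like dressing raises reference fat and energy while barely touching protein. Your pattern fits that explanation, though it does not prove it.

When k of n labels are too high by a large amount E, mean absolute error rises by about kE/n, whereas the residual SD goes from s to about sqrt(s² + kE²/n). Very few bad meals can thus set your limits.

Hide your model's output and list the quartiles, SD, minimum and maximum of every target in each split. Then go down to ingredients, asking whether each amount is a credible portion and whether they sum to the meal's stated weight. Do this even when that weight seems normal.

Compare anything odd with its picture. Repair it only with evidence unrelated to your prediction, such as an unmistakable misplaced decimal, and regenerate mass and every nutrient. Leave authentic big meals in, drop unfixable records from the repaired copy, and keep a change log.

Finally, present original and repaired results side by side, with counts of affected meals. Use the same predictions, take d = prediction − reference, and give mean(|d|) and mean(d) ± 1.96 × SD(d). If the labels prove sound, your current scores stand.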